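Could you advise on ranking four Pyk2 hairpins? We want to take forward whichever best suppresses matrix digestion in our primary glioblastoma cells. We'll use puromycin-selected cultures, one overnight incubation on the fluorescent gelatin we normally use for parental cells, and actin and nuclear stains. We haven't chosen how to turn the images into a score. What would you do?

Start from the fact that your readout is a lightly anchored layer exposed to forces that may differ between groups. When something comes unstuck, the treatment gets credit for a mechanical event. In microbiology, perfusion can detach membrane bulges from antibiotic-treated bacteria, which probably explains part of their longer survival, so detachment needs its own score.

Your force comes from the cells. If a hairpin makes them strip the glass, total dark area could rank your best construct last.

Pyk2 knockdown can indeed cause tearing in primary glioblastoma cultures, probably by increasing tension, even on a coating that suits controls. So code the raw images and first outline crisp gaps bordered by bright, rumpled gelatin. Leave those regions out of the background and the mask, apply one threshold, and rank by digested area per nucleus in what remains. List torn area and excluded cells beside each score. If you can't separate tears from digestion for a hairpin, call it unquantifiable.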